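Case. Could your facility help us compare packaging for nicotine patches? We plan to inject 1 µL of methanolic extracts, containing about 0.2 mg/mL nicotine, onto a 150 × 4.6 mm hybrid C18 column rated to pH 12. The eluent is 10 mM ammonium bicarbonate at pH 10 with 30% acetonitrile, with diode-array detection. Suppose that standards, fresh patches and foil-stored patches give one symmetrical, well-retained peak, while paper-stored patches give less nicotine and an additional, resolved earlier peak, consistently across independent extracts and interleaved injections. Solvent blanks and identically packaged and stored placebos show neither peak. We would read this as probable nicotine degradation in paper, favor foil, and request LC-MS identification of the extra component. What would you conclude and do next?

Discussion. Less nicotine alongside a new peak looks like degradation, but I want to see whether the method could produce that picture by itself. Methanol is a stronger solvent than this eluent and could distort or split a peak. Yet 1 µL is tiny for a column of this size, the load is only about 0.2 µg, and the foil extracts behave perfectly in the same solvent. That explanation fails.

Could the alkaline eluent be responsible? At pH 10, nicotine is mostly uncharged, which suits retention and peak shape, and the column is well within its rating. Any reaction during the run should also affect the standards and fresh patches. Interleaving and independent extracts make drift, carryover or one bad preparation similarly implausible.

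Methanol also extracts adhesive and packaging components, so the extra peak might have migrated from the paper. But the identically packaged and stored placebos lack it. I could imagine nicotine itself helping to release something from the packaging, which a placebo would miss, though that is a more strained explanation and the proposed identification would expose it anyway.

Paper is also permeable and absorbent, and I know that free nicotine is volatile. Some of the missing drug may therefore have evaporated or soaked into the wrapper. That would not explain a new peak, and it would count against paper just as much. It only means that degradation need not account for the whole loss, which the proposed reading does not claim.

Earlier elution on C18 fits a more polar product. From known nicotine chemistry, an N-oxide or cotinine would be plausible, although retention alone cannot name it. Ammonium bicarbonate is volatile, so the same separation should transfer readily to a mass spectrometer.

I am fairly confident that nicotine is degrading in the paper-stored patches, and more confident still that foil is the better package under these storage conditions. I would accept the interpretation as worded, favor foil, and send the extra component for LC-MS identification as proposed.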